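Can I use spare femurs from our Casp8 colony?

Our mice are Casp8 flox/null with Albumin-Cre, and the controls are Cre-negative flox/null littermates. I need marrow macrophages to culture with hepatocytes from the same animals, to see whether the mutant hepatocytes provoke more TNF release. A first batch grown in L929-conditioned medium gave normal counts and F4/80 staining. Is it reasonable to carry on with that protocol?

Early myeloid progenitors need caspase-8, so with LysM-Cre, a flox/null genotype may kill them after one excision and favor undeleted survivors. People seeking deficient macrophages should try flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF without necroptosis blockade, verifying deletion themselves because outcomes differ among labs.

Your driver is Albumin-Cre, however, which acts in the liver. The marrow keeps its functional floxed copy, so no such selection occurs. Carry on with L929 medium, use one batch for both groups, and add equal macrophage numbers to each coculture.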